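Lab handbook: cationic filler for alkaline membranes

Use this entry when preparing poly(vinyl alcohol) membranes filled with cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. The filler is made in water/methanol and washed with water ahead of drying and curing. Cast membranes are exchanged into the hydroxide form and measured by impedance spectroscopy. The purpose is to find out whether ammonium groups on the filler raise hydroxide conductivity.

Reaction pH can decide whether this filler has any ammonium groups at all. With at least one grade of cellulose nanofibril, the usual pH 4 treatment leaves practically no silane after this workup, whereas pH 8 gives positive fibrils whose silane withstands water and ethanol. The amounts below are per gram of dry cellulose.

1. Dilute 83 mL of 42 wt% silane solution with 333 mL water and adjust it to pH 8. This is the critical setting, since following the acidic convention can waste both reagent and fibrils.
2. Mix for 2 h at room temperature to let the silane hydrolyze.
3. Disperse 33 g of 3 wt% fibril suspension in 133 mL methanol, add the silane solution, and stir for 24 h to keep the two in contact.
4. Centrifuge and wash thoroughly with water to remove loose reagent. Freeze-dry, then cure at 110–150 °C for 1–3 h. This cure is workable but has not been shown to be optimal.
5. For each new fibril source, first run steps 1–4 on a small scale at both pH 4 and pH 8, because sources may differ. Wash the products with water and ethanol. Require a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹ above those of untreated fibrils. Use pH 4 only if it passes.
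6. Examine the dispersion under a microscope. The pH 8 product includes particles around 10 µm across, and drying is reported to limit redispersion somewhat.
7. Cast unfilled and untreated-fibril controls, because retained silane does not guarantee a better membrane. In chitosan fuel cell membranes, these fibrils used as the only filler clump badly, leave conductivity about the same, and lower power output.

Make the working batch at pH 8 once it clears step 5, and measure its membranes alongside both controls.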